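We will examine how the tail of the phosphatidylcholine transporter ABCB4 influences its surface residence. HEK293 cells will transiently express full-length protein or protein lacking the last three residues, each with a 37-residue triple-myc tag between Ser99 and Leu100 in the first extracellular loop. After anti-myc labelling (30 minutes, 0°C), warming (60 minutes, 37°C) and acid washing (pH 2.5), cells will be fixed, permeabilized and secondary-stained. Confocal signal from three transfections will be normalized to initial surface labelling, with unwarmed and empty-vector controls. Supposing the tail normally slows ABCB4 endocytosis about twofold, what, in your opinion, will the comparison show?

Your signal reports antibody that bound at the surface and then became protected from acid. Antibody that resists stripping would look similar, and a triple epitope could bind it tightly. However, pH 2.5 usually strips well, both constructs carry the same tag, and your unwarmed samples measure the remainder. If the tail did nothing, both would give the same normalized signal, even with different surface expression.

The loop insertion could impair phosphatidylcholine transport, but you are measuring trafficking directed by a cytoplasmic tail on the other side of the membrane. To hide the difference, the tag would have to destabilize both proteins enough for their removal to override that tail. This is unlikely, and surface labelling already selects molecules that passed ER quality control.

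Recycling and depletion of the labelled pool will compress the difference over an hour, but would erase it only if both proteins approached the same plateau.

I expect the truncated protein to show more acid-resistant intracellular puncta and a higher internalized fraction, roughly 1.5- to 2-fold above full-length after subtracting the unwarmed background. For illustration, 30% uptake becomes about 50% when the rate doubles. Unwarmed, stripped cells and empty-vector cells should be nearly blank. That would support the tail retaining ABCB4 at the surface.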